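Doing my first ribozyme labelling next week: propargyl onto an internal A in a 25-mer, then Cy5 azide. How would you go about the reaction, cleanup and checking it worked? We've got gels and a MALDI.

I'd take 200 pmol through both steps first, alongside a control without cofactor. Use your ribozyme's published conditions if you have them. Otherwise, anneal 10 µM substrate with 15 µM ribozyme in 50 mM HEPES, pH 7, and 120 mM KCl, then add 10 mM MgCl2 and cofactor (try 100 µM). Incubate at 37 °C, sampling at one hour, four hours and overnight.

Remove free cofactor, which competes for azide, by spin desalting or ethanol precipitation with glycogen. Save 20 pmol for MALDI.

For the click, use 20 µL of pH 7 phosphate buffer with 20% DMSO, 250 µM Cy5 azide and 0.5 mM CuSO4 premixed with 2.5 mM THPTA. Add fresh sodium ascorbate last, to 5 mM, and leave it capped in the dark for an hour at 37 °C. Stop with EDTA and precipitate.

Purify on 15 to 20% denaturing PAGE, where the product should run above the unlabelled RNA. Leave out blue tracking dyes, which fluoresce in the Cy5 channel. Elute cold near pH 6.5, since some alkylated adenosines degrade with heat or base.

Success is a Cy5 band absent from the control. On MALDI, using desalted samples in 3-hydroxypicolinic acid with ammonium citrate, expect +38 Da, then the full mass of the dye azide on top. If your ribozyme targets N3, allow for 10 Da less after a gel (+28, plus any dye), because the adenine ring opens and loses a formyl group while keeping the label. If mostly unmodified RNA remains, try more ribozyme and fresh cofactor. If +38 or +28 persists after clicking, repeat with fresh click reagents.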